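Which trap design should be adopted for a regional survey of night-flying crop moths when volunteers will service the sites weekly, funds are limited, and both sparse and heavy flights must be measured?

Adopt the plastic bucket trap with a funnel, usually sold as a universal trap or Unitrap, baited with a pheromone lure and fitted with an insecticide strip. It is inexpensive, lasts for years, needs no power, and detects light flights while holding hundreds of moths. Sticky traps fill and lose efficiency within a week of heavy flight, flattening the peaks you want to measure.

Use one model and color throughout. All green is a sensible choice because it catches fewer bumblebees, although green, yellow and white traps catch more of some moths, including corn earworm. Dedicate each trap to one species, hang it 1 to 1.5 m high at an open field edge, and space traps at least 30 m apart. Replace lures about every four weeks and strips as labeled.

The main exceptions are corn earworm and European corn borer, for which Hartstack or Heliothis cone traps often catch better. Earworm males seem to find bright traps more easily at night, so wrapping bare wire cones in white cheesecloth can raise catches. The gain varies, so check it against bare cones and recalibrate any spray thresholds. Deltas suit small species such as diamondback moth. Light traps are worthwhile if you need females or species without a lure, but cost and sorting time will limit them to a few sites.

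Give volunteers gloves, a photo card of targets and lookalikes, and a form recording nights since the last visit, including zero catches. Have them wire the buckets shut against animals and freeze catches for checking.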